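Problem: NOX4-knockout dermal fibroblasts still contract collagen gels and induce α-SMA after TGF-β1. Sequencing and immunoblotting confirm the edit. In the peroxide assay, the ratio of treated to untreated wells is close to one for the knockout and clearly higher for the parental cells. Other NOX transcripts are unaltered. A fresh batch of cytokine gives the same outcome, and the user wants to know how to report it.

Possible cause: The knockout may still be producing plenty of H₂O₂. NOX1 can maintain an elevated baseline even though the TGF-β increment has gone. Its transcript stays constant while the common subunit p22phox goes up, although that increase is not proven to drive the activity.

Diagnosis: Replace the ratios, which cancel baseline differences, with rates in H₂O₂ per mg protein per hour. Compare parental and knockout cells directly, with and without cytokine. Suspect a second source if both knockout rates are high. Assay p22phox and the other regulatory partners by qPCR and immunoblot, and keep any expressed oxidase under suspicion.

Remedy: Deplete NOX1 in the knockout with siRNA, since permanent double knockouts can be difficult to establish. Look for a reduction in both peroxide and α-SMA induction. Reproduce the effect with separate and joint knockdowns in parental cells and an independent line before reporting redundancy. Consider an oxidase-independent response only if it survives a measured suppression of output.

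Caution: Experience across laboratories is inconsistent, so confirm this cause in your own fibroblasts.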